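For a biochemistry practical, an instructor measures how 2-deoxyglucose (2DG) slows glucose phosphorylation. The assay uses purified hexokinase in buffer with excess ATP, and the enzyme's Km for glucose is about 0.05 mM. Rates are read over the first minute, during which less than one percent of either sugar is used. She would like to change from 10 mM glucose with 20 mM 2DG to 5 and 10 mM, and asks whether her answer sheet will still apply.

Most people would halve both sugars and expect the same rate, and here they would be right.

**1. When does preserving the ratio fail?**

It fails when glucose is no longer far above the Km of a step that handles it, or when the supply runs down. Both are possible in neurons cultured for days, whose transporters have millimolar Km values. Diluting a glucose and 2DG mixture can increase death in such cultures, even though they receive less inhibitor.

**2. Does either condition hold in this cuvette?**

Neither does. The enzyme is free in solution, with no transporter ahead of it and no cell to keep alive. Glucose at 5 mM remains a hundred times its Km, and consumption is negligible.

**3. What rate should she expect?**

For glucose G and inhibitor D with constant Ki, v = Vmax × G/(Km + G + Km × D/Ki). The lone Km contributes under one percent of the denominator in either recipe, so halving G and D changes the rate by less than one percent. She can halve both and keep her answer sheet.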